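It is easy to conclude that a protein moves between neurons when it appears downstream of a pathway engineered to make it. If the protein kills that pathway, however, the disintegrating terminals possibly release the delivery vector itself. A harmless marker protein fails as a control because it leaves the terminals whole.

A similar misreading threatens studies of axon regrowth. A fragment that pulls the scaffold AKAP9 off the Golgi serves well in brief experiments, but over days it lowers survival, possibly by accumulating. Dying neurons then swell the count of those unable to regrow. Each tool can cause damage that may be mistaken for the process under study.

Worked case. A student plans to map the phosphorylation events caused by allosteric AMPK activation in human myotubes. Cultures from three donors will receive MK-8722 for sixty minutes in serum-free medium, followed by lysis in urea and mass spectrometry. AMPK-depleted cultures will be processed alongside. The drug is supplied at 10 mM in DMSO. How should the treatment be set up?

The undecided quantity is exposure, which determines whether a tool merely acts on its target or also harms the cell's basic services. The counterpart of the failing neurons is the mitochondrion. Its impairment can raise AMP, adding an energy-stress response to a map labelled allosteric. Like the harmless marker, AMPK depletion gives false comfort, since either route requires the kinase. Unlike the neurons, though, the myotubes can all survive, so the check must be biochemical.

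MK-8722 has a narrow window. It signals at about 1 µM without detectable respiratory harm, can engage AMP sensing by 2.5 µM, and impairs respiration at 10 µM. The student should blot a 0.1 to 10 µM series beside a phenformin control, then adopt the lowest dose with strong ACC and raptor phosphorylation. Rising AMPK Thr172 phosphorylation warns of stress, although it does not prove it. If cells are too scarce for a series, the stock should be diluted tenfold in DMSO and then 1:1,000 into medium, giving 1 µM.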